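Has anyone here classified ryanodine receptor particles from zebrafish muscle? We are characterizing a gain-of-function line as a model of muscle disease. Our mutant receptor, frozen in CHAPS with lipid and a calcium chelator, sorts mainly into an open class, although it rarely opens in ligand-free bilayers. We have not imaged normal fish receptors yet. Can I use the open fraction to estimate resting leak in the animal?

No, because that fraction partly reflects your preparation. CHAPS with lipid can push a sensitized mammalian receptor mostly open under conditions that leave wild type closed. That may explain your quiet bilayers and open particles, but you must establish the direction of the bias for fish. Image normal receptors using identical detergent, buffer, grids and processing. Then record both genotypes under weak stimulation, starting with 2 mM ATP at 40 nM free calcium. If the mutant ranks higher in both assays, report increased sensitivity relative to wild type, and measure leak separately.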